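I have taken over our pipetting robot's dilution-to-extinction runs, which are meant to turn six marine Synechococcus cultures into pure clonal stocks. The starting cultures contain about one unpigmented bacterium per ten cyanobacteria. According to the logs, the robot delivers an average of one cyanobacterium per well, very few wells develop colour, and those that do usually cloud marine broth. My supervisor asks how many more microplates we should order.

At one cell per well, full recovery would colour 1 − exp(−1), or 63%, of wells. Our shortfall, together with the cloudy broth, suggests that cells mostly survive when a heterotroph lands beside them. More microplates would repeat that selection, and pour plates would probably let bacteria swim to the colonies.

I'll keep the robot and change what it dispenses onto. I need 0.3% low-melting-point agarose in seawater with Pro99 nutrients, 1 mM fresh sulfite, and 6 mM bicarbonate, seeded at 35°C with 100,000 live helpers/mL. A 0.2 µm polyethersulfone filter, added just before dispensing, will keep helpers below while allowing chemical exchange.

The robot will place 10 µL drops at 125 cells/mL. They must dry completely in the flow hood before I seal the dishes, because contaminants swim and multiply in wet spots.

After four to six weeks, counts near 1.25 colonies per spot would support clonality. I'll screen many picks by broth and SYBR staining. Not every strain responds, so I'll try a few dishes of each before ordering anything.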